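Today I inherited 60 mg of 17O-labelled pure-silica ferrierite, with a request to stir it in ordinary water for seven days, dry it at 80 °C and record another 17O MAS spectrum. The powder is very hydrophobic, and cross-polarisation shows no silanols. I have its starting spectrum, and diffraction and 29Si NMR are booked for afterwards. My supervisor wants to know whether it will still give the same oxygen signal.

I should expect less. Hydrophobicity and undetectable silanols will not stop water exchanging framework oxygen, and diffraction and 29Si NMR could miss it entirely. For ferrierite, the exchanged fraction f should be roughly 0.1, leaving 90% of the signal and requiring 1/(1 − f)², or about 1.2 times, the scans. That is inferred from thin uptake evidence, so I will first put a small portion through the identical treatment and compare its dry, short-flip-angle 17O intensity per milligram with a known standard. The rest stays dry meanwhile.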